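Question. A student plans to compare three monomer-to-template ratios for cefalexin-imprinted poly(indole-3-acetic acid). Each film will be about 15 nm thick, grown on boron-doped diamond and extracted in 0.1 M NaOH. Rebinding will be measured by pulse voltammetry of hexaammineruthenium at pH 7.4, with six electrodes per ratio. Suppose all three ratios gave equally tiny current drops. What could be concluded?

Model answer. The comparison rests on an indirect signal that has not been shown to respond to partial interference. When a signal is near its upper limit, weak and strong interference can both resemble none. For example, heavy interferon stimulation hides a kinase's ability to keep defence proteins off parasite-containing vacuoles, possibly because there is too much protein for the kinase to handle.

Here the interference comes from bound cefalexin, and the upper limit is the current obtained with no barrier. Extraction leaves the film so thin and porous that it hardly impedes hexaammineruthenium. This cation probably transfers electrons across relatively long distances, and the anionic polymer does not repel it. Binding would be underestimated at every ratio, so neither equal performance nor poor binding could be concluded.

The comparison requires a probe whose reaction is still limited by the emptied film. For this polymer that is ferricyanide, although both probes are blocked before extraction. The student should extract fresh films for 30 minutes and record the peak, I₀, in 10 mM ferricyanide, checking that it lies clearly between the unextracted and bare values. After about 30 minutes in probe-free cefalexin, with identical rinses before and after, a second reading gives I. The ratios should be ranked by (I₀ − I)/I₀ and its excess over matched non-imprinted controls.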